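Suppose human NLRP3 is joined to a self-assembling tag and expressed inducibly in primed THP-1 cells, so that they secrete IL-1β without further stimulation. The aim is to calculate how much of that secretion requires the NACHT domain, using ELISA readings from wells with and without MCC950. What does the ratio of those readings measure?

Let f be the NACHT-dependent fraction of release and e the fraction of that blocked by drug. Assuming additive contributions, treated/vehicle = 1 − fe. A ratio near one therefore implies bypass only if the drug works.

In mouse macrophages, clustered, trigger-free mouse fusions can resist MCC950, so e needs checking in this human system. Titrate 0.1–10 µM beside 0.5–2.5 µM oridonin, dosing 30 minutes before priming and induction, at low and high induction. Keep MCC950 if it inhibits. Claim bypass only when an ATP-binding-defective Walker A version still signals at similar expression.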